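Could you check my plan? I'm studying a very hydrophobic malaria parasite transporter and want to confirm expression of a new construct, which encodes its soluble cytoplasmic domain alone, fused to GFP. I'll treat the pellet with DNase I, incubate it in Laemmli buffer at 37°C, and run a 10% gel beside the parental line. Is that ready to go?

A transporter sample headed for a warming block makes me pause, because even modest heat can take a susceptible molecule out of an assay while its neighbours survive. Very hydrophobic membrane proteins can disappear from blots after just 37°C, which is why they merit a room-temperature aliquot.

That loss probably depends on membrane-spanning stretches sticking together, however, and your construct contains none. What you are detecting is a soluble fusion, whatever the character of the protein it came from.

Go ahead at 37°C as written. Load equal amounts, probe for GFP, and look for a band near the domain's mass plus 27 kDa that the parental lane lacks.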